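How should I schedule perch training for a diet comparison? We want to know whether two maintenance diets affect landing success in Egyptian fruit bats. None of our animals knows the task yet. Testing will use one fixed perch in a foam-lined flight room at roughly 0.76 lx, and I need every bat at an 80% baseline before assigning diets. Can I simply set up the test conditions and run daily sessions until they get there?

Turn the lights up to 28 lx for the initial training. Nocturnal as they are, Egyptian fruit bats that begin at 0.76 lx are still short of 80% after a hundred or so attempts, so your schedule would use up those sessions without giving you a baseline. Bats that master the task in the light soon get it back at your test level.

Keep each animal at 28 lx until it lands on at least 80% of trials two days running. Then give it around 90 extra lit trials, since it's unclear whether switching immediately works as well. Now drop to 0.76 lx and train until it passes again. Expect about four landings in five, with more repeat approaches than you saw in the light.

Bolt the perch down for the duration. Trained bats go by where they remember it, and in dim light a 15 cm displacement leaves them landing only about half the time. You could easily mistake that for a diet effect. Assign diets only after each bat has passed at both light levels.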